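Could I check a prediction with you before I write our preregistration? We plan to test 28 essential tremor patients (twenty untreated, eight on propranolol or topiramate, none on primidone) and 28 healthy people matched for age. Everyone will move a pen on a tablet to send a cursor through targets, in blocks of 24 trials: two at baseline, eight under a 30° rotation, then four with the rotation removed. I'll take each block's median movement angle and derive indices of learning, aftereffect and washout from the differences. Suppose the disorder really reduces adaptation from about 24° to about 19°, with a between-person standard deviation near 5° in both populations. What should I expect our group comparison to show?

A 5° difference against a 5° standard deviation is a standardised effect of 1. With 28 people per group, the standard error of the difference is 5 × √(2/28), or about 1.3°, so you would expect a t statistic near 3.7. That assumes your 5° describes the spread of the measured index, including trial noise, which medians of 24 trials should keep small.

Could the medication distort this? Topiramate can slow cognition, and propranolol could conceivably affect learning, but only eight of your 28 patients take either. If the drugs cost each of them 2° or 3°, the patient mean would fall by roughly another 0.6° to 0.9°. To produce a 5° gap on their own, they would have to remove about 17.5° of the normal 24° in those eight people, which is implausible at ordinary doses. Your twenty untreated patients alone would also give roughly 90% power against the controls, so medication doesn't change the prediction.

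You should expect patients to adapt about 5° less than controls, with a typical 95% confidence interval of roughly 2° to 8°, and about 95% power at a two-sided alpha of 0.05. If the deficit is in implicit adaptation, their aftereffect should be smaller too, leaving fewer degrees to wash out. Preregister the learning index as your primary outcome and predict a clear reduction in the patients.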